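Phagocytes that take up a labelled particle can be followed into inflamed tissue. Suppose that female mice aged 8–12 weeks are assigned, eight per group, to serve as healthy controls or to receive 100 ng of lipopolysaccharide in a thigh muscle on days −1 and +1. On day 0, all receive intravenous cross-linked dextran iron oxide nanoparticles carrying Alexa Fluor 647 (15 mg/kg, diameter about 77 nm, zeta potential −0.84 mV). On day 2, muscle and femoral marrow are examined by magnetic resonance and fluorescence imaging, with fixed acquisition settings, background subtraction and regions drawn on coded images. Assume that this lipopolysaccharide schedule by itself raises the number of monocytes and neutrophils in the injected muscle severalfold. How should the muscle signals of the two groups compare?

I'll start with what the particle does besides carrying its labels. A nearly neutral, cross-linked dextran coat should let it circulate for hours and be taken up by monocytes and macrophages, with much of the dose ending in liver and spleen. The first lipopolysaccharide injection means that the muscle is already recruiting cells while particles circulate, and the second draws in more after they have had time to load.

The lipopolysaccharide and the needle also make vessels leaky, so I wonder whether particles could enter directly and be eaten locally. Some probably will. That adds to accumulation in the injected muscle, however, so it doesn't reverse the comparison. It only means that I can't assign all the signal to cells that arrived already labelled.

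The same injections bring fluid, and oedema lengthens T2, opposing the iron. To erase the magnetic resonance difference, it would have to offset the iron in a severalfold larger phagocyte population, plus any leaked particles. The injected liquid should be absorbed within a day, 100 ng is a modest stimulus, and iron clustered in cells is especially effective on gradient-echo images. I would allow for some blunting, but oedema wouldn't remove the fluorescence difference.

Finally, I ask whether uptake could silence the dye. Alexa Fluor 647 is largely insensitive to lysosomal acidity, and quenching by the iron core is shared by both groups. Loss of brightness would have to be severalfold greater in inflamed muscle to cancel the recruitment, which seems unlikely.

I therefore expect the lipopolysaccharide-injected muscle to show more particle signal than healthy muscle: brighter far-red fluorescence and higher R2*, meaning shorter T2* and darker areas on T2*-weighted images, strongest near the injection site. The increase needn't match the rise in cell number, because neutrophils generally take up less of these particles than monocytes and macrophages do.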